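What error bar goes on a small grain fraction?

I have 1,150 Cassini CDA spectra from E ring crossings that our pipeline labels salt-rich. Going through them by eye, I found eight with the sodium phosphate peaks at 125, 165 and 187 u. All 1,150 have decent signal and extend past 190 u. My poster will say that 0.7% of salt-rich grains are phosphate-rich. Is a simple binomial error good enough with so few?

Quoting 0.7% could understate the share nearly threefold, which matters more than the choice of error bar.

CDA starts recording either on the impact charge or when an abundant ion reaches the multiplier. In the second case you lose that ion and everything lighter, which for salty grains usually means losing Na⁺ at 23 u. Chloride- and carbonate-rich grains still get labeled salt-rich through their clusters. Phosphate-rich grains lack those clusters, so they may never have reached your list. Good signal and high-mass coverage cannot restore a missing low-mass line.

1. Get each spectrum's trigger mode from the metadata, or from whether Na⁺ and the other early lines were recorded. Tabulate subtype against mode.

2. Find f, the impact-triggered share of your 1,150. Expect roughly a third, but measure it. If all eight phosphate spectra are impact-triggered, the chance of that coincidence is f^8. If only most are, use the binomial tail.

3. If the association is strong, **keep only impact-triggered spectra in both numerator and denominator**. With k phosphate spectra among N retained, p = k/N. The standard error is √[p(1−p)/N], but with your count I would give an exact binomial interval.

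4. Recount the other subtypes in that same subset before quoting any ratios to phosphate.

5. Show 0.7% as a conservative low estimate, and check that your conclusions hold there too.

This explanation rests on few events and has not been directly tested. You can check it by cropping your impact-triggered spectra just after Na⁺ and seeing which subtypes your pipeline still calls salt-rich. If all survive equally well, the restriction is unnecessary. Also look for your three peaks in ion-triggered spectra filed outside the class. Finally, state the assumption that all subtypes trigger on impact equally readily. If phosphate grains do so more easily, the restricted figure is too high.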